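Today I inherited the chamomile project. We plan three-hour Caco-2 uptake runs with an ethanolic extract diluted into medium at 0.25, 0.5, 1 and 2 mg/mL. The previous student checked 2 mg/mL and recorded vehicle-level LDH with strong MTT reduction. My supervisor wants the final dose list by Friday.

Readings like these can come from a harmless extract, or possibly from one whose damaging constituents precipitate when concentrated. In the second case, 0.25 or 0.5 could cause leakage while MTT still looks healthy. I cannot tell which applies, so I will measure three-hour LDH across doubling doses from about 0.03 to 2 mg/mL, with ethanol constant. Only doses below the first exceeding 10% of the vehicle-to-lysis span go on Friday's list. Comparing absorbance before and after spinning cell-free mixtures will show whether precipitation increases with dose.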